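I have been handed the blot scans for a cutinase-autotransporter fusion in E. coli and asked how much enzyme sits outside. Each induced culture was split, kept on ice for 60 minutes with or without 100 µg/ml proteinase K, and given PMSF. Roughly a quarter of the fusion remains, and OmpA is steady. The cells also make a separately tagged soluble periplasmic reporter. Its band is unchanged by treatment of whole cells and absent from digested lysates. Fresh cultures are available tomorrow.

A rushed answer would count internal digestion as display if this fusion had made the envelope leaky. Steady OmpA would not settle that for me, since it can persist while something like half of a soluble periplasmic protein is destroyed. Here, though, the soluble reporter shares the cells with the fusion, is digestible once they are broken, and is fully retained when they are whole. The protease stayed out, so I can read the fusion loss at face value.

First, I will check that the scans are unsaturated and that paired lanes represent equal amounts of cells. Then I will measure the fusion, OmpA and reporter bands, subtracting background in the same way for each.

Next, I will divide treated by mock signal within each culture. Calling the fusion ratio F, I get the exposed share from 1 − F, which comes to about three quarters. With reporter retention at one, adjusting for it would change nothing. I will list all three ratios and their variation between cultures. I see no reason to repeat the digests or order another marker antibody.

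Tomorrow I will do the usual confirmation by staining unpermeabilized cells for the cutinase, alongside a surface control and a periplasmic control. A blank result would make me ask whether the epitope is buried. I will also view the cells by phase contrast, because elongation could flag a burden that optical density readings conceal.

My report will give about three quarters as a semi-quantitative estimate and attach the images once I have them. I will mention that tightly folded enzyme could survive on the surface and make the figure somewhat low. The estimate covers only enzyme still attached to cells, so if the group also wants to know about released cutinase, I will need to examine the culture medium.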